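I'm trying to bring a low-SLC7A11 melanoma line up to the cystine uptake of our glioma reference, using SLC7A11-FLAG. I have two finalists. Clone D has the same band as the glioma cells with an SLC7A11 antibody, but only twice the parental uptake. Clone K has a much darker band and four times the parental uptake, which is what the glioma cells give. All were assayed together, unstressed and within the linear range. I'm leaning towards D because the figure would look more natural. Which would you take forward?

Take K, because it reproduces the activity you want to model. Its darker band is expected. Added SLC7A11 tends to give less uptake per unit of protein than native SLC7A11, even at modest levels, probably because it competes with other transporters for SLC3A2 on its way to the surface. Choosing D would leave you at half your target.

Confirm the match by repeating the background-corrected uptake per cell beside the glioma line, then label K by fold uptake in your figure. The explanation remains unproven and your tag could contribute, so calibrate any future clone afresh.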